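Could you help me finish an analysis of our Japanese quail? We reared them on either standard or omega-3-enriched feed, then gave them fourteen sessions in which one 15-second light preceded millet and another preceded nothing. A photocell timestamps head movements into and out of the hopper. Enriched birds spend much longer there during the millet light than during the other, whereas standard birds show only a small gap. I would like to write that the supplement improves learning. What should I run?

A quick claim of better learning could mistake lingering for knowing. Your standard birds might discriminate just as well through rapid dips or prompt arrival, and turning hopper time into a ratio would recover neither. I would proceed as follows.

1. Extract each trial's entry count, percentage of time inside, and 15 seconds minus first-entry latency. Give inactive trials zeros, and apply one latency rule to birds already inside.
2. Make one table per bird, containing both lights and every session, and z-score its three columns.
3. Fit a separate principal component analysis to each table, leaving out light labels. Keep the first component's scores, signed so that higher means more approach.
4. Average by bird, light and session. Test diet × light and diet × light × session by mixed ANOVA, reporting all three raw measures beside the component.

If the diet effect persists in the component, your claim is stronger. If it appears only in time, suspect a change in response style. This scoring comes from one laboratory's rodent work, so confirm that each quail's component follows its clearest raw measure.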